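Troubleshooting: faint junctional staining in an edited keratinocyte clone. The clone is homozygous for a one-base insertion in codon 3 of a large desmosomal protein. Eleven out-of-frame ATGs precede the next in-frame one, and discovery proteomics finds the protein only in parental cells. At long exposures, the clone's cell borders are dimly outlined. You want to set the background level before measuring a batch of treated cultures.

The telling detail is how close the insertion lies to the start codon. Such transcripts can escape nonsense-mediated decay and yield up to roughly 10% of normal protein, probably from a downstream in-frame ATG. Intervening out-of-frame ATGs do not reliably prevent this, and discovery proteomics can miss what remains. Blanking on this clone could therefore subtract real protein from every culture.

Treat the outlines as possibly real. Make an independent null by deleting the gene, check the locus for rearrangements, and confirm by qRT-PCR that the transcript is gone. Stain parental, mutant and null cells together, including overexposed views of the junctions. From their respective mean unsaturated intensities, W, M and N, calculate the residual fraction as (M − N)/(W − N). Call the outlines background only if mutant and null are indistinguishable across replicates.

Until then, subtract only independently measured background, such as a no-primary control, and report possible residual protein. The 10% ceiling rests on evidence from one protein, so yours may leak more or not at all.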